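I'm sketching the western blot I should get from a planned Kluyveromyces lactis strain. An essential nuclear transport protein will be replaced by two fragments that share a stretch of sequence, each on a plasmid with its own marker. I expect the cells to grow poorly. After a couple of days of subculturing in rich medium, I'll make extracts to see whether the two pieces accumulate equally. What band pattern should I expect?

I expect two fragment bands, but I can't rule out a third at full length. My sketch assumed that staying alive forces the cells to keep both pieces. It only forces them to keep the function, which a whole protein would supply.

Saccharomyces cerevisiae living on overlapping halves of Tim44 can show full-length protein after just one night in nonselective medium. I have a different yeast and a different gene, so for me this is a risk to test. The expected poor growth makes it worth testing, since any cells with an intact gene could gain ground. Recombination between the plasmids is one possible source, and contamination or a leftover wild-type plasmid is another. In a mixed culture, my fragment bands would no longer describe the strain I meant to study.

Here is what I'll do.

1. I'll keep both markers under selection from the transformation plate through to the last flask.

2. I'll start with selective glucose medium at 30°C and harvest in log phase. That combination gives Tim44 mitochondria with no detectable intact protein, with selection the likely but unproven reason.

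3. I'll run every extract beside a full-length control and use antibodies that recognise both fragments and the whole protein. The membrane will stay uncut so that I can see all three positions.

4. Before relying on rich medium, I'll check my own strain. I'll divide each of several verified colonies between synthetic glucose media with and without selection, then blot after one night and after a few passages. An intact band consistently confined to the unselected cultures would support the precaution. A band in both would mean that selection is not enough.

5. I'll blot again after any long passage, including selective passage.

I'll discard extracts containing full-length protein and compare fragment levels only in those that show the two pieces alone.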